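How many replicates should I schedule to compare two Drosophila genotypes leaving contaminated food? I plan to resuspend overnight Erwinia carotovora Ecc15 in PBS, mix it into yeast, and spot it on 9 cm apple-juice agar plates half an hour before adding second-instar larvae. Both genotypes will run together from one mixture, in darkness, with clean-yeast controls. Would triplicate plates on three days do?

**Best answer:** People will warn about variation between cultures, but your genotypes share each day's mixture.

I looked harder at the transfer into buffer, since cells deprived of nourishment can fall silent, and replication merely repeats the silence. Retinal pigment cells in fuel-free buffer, for instance, lose their nitric oxide response to red light. The equivalent here is that larvae stay on Ecc15 patches laid on plain agar or agarose, apparently because yeast paste alone can't restart the stationary-phase bacteria.

That failure requires a base without nutrients, and yours has them. Apple-juice agar supports rapid avoidance, and your half hour provides a rest that is known to work. Book the three independent days with triplicate plates per genotype, put at least 40 larvae on each, and count repeatedly for at least 2.5 hours.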